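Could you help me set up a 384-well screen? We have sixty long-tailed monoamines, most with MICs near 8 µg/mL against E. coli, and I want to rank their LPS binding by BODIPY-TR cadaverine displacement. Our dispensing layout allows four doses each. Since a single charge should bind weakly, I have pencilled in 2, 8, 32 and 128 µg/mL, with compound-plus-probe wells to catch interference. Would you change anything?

Such amines can release much of the probe at a quarter of their MIC, yet fluorescence can fall from about twice the MIC, even below their critical micelle concentration. Mixed amine–LPS micelles probably quench the released probe, so 32 and 128 µg/mL could read falsely low while your LPS-free wells look normal. Dispense 1, 2, 4 and 8 µg/mL, scaling for other MICs. This window rests on few compounds, so first titrate two of yours to four times their MIC with LPS present. Rank only rising responses, at matched molar concentrations.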